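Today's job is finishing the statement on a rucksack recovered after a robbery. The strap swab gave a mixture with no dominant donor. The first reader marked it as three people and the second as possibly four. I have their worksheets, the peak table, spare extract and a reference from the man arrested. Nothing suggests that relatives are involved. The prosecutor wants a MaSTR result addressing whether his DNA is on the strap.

Most people would enter four to be safe and quote the Simple likelihood ratio (LR), since "sub-source" sounds like the prosecutor's question. That combination could have me implicating someone who left no DNA. Simple combines loci without tracking which contributor he is, and a spare component probably gives him extra places to fit. With one person too many, I should expect non-contributors to score above 1, however clean the profile.

I will quote the Overall LR, the one labelled "sub-sub-source". With four unrelated unknowns, it multiplies his locus LRs as contributor one, does likewise for the other three positions, adds the products and divides by four. This covers his being any of the donors, and generally keeps non-contributors under or around 1 even after overcounting.

My order of work is as follows.

1. I will look up both formulas for our version and make the statement template specify "Overall LR".
2. I will reanalyse mixtures of known composition with the right count and with one added or removed, logging both LRs for people present and absent. The existing evidence covers only one laboratory, kit and version, so it cannot supply our error rate.
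3. I will challenge every model with a large set of simulated non-donors. Roughly one in a thousand, at most, should reach 1,000. If they keep landing above 1, I will investigate before signing.
4. I will run the strap under both readers' counts and state whether the conclusion depends on the choice. Defaulting to three is no cure, because undercounting often excludes real donors in balanced mixtures.
5. I will rerun each analysis and query differences much beyond tenfold. If the DNA is at trace level, I will amplify the spare extract too, since rerunning software cannot reveal how much dropout varies between amplifications.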